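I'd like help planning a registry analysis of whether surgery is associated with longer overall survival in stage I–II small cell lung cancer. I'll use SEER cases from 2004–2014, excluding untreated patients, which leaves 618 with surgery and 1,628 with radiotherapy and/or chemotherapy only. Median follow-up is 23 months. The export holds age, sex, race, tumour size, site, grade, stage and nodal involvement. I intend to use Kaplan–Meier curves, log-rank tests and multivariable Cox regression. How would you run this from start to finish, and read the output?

Let's start with what these methods assume. Survival comparisons are simplest in trials, where groups are comparable, assigned at time zero and measured alike. Our surgical patients are probably younger, with smaller, node-negative tumours, which could inflate the crude benefit. But we have those variables, and 2,246 patients with a frequently fatal cancer should supply ample events for adjustment. Provided the groups overlap, these recorded differences are manageable, and I would expect them to explain only part of the gap.

Next, treatment comes after diagnosis, so patients must survive to reach surgery. Our comparators also had to survive to treatment, and the waits are usually weeks, so much of this bias cancels. We can check with a three- or six-month landmark analysis.

Finally, our covariates capture prognosis imperfectly. Surgical patients usually have pathological staging, whereas clinically staged comparators may harbour occult nodal disease, and we lack performance status, lung function and comorbidity. These could account for a substantial share of any advantage, which limits causal claims but leaves our question about association answerable.

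So we can proceed as planned. We confirm histology and consistent staging definitions, count from diagnosis to death from any cause, and tabulate characteristics and missingness by treatment. We draw Kaplan–Meier curves with numbers at risk, report median and three- and five-year survival, and run the log-rank test. We then fit Cox regression with prespecified covariates, modelling age and size flexibly, avoiding redundant stage and nodal terms, and giving grade little weight because small cell cancer is high grade by definition. We check Schoenfeld residuals, reporting period-specific effects if needed, and repeat with propensity overlap weighting and the landmark. I expect an attenuated hazard ratio still below one. A value of 0.6, for illustration, would mean a 40% lower adjusted death rate among surgical patients, without establishing that surgery caused it.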